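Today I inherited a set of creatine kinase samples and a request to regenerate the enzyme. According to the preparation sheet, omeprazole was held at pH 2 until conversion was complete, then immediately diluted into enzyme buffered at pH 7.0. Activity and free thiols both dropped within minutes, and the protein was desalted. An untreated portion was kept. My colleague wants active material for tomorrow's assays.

My first thought is DTT, but I should check what kind of bond I am asking it to break. Omeprazole applied at neutral pH with no prior activation can leave cysteine adducts that resist reduction, probably through benzimidazole carbon 2. In that case DTT would stop further loss and give nothing back.

The enzyme here was at pH 7.0, but the drug had already been fully converted at pH 2. The protein therefore met the acid-activated species, which forms disulfides. I have no reason to depart from ordinary reduction.

I will add 5 mM DTT for 15 minutes and treat the control portion identically. Then I will spin both, desalt them and remeasure protein. Desalting matters because leftover DTT would react with Ellman's reagent. I will compare specific activity and thiols per monomer with the starting values and with the control.

I expect both to climb, and I will read that as disulfide cleavage. Once the activity check is satisfactory, I can hand over the enzyme.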